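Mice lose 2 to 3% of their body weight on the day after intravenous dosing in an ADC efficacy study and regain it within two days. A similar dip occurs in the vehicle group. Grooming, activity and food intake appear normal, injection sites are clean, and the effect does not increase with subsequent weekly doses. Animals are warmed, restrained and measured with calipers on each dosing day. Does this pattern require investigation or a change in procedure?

No, this needs neither an investigation nor a change in procedure. A 2 to 3% dip is about 0.4 to 0.75 g in a 20 to 25 g mouse, which is within ordinary daily variation from gut contents and hydration. Its timing fits the mild stress of warming, restraint and injection. Because it also occurs with vehicle, resolves within two days and does not deepen with repeated doses, it gives you no reason to suspect the ADC.

Continue dosing as planned, with the same handling for every group. Weigh at a consistent time of day, before warming on dosing days, and compare each mouse with both its starting weight and the vehicle group. In the study record, it is enough to note transient 2 to 3% weight loss after dosing in treated and vehicle animals, with full recovery and no clinical signs.

I would look again only if treated mice began losing more than controls, failed to recover before the next dose, approached 10% loss or showed signs such as hunching or reduced activity. Your protocol's usual monitoring and humane endpoints already cover those possibilities.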